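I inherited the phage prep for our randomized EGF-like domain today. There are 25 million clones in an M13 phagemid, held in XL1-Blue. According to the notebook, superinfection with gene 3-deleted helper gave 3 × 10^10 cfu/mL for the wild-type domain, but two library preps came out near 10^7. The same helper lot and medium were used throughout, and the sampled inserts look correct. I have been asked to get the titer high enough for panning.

My first impulse is to add more helper, but that lot works on the wild type. What differs is the inserts, and scrambling a domain with three disulfides could easily produce variants that hurt E. coli. XL1-Blue has F pili, so released particles might carry those variants into otherwise productive cells. A bigger flask would leave that route open.

I can test for suppression with three small rescues: wild type, library and a half-and-half mixture. If the library is merely unproductive, the mixture should give about half the wild-type yield. Far less would mean it drags its neighbors down.

What I really need is a producer without pili. Helper phage cannot infect such a cell, so I will transform DH5alpha with the kanamycin-resistant, gene 3-deleted helper DNA and make that line electrocompetent. Meanwhile, I will grow the existing library without helper and extract the plasmid pool.

Electroporating that pool into the new line is where I could lose clones. Assuming even abundance, retention is 1 − exp(−T/N) for T transformants and N clones. I therefore want 75 million transformants for 95%, counted on dilution plates.

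Once recovered, the cells go into a non-baffled flask overnight at 32°C, with ampicillin at 50 µg/mL and kanamycin at 70 µg/mL. I will titer the cleared medium on TG1, looking for 10^10 to 10^11 ampicillin-resistant cfu/mL and a kanamycin count below a thousandth of that. Then 2 mL would hold 800 to 8,000 copies per clone, so I could buffer, block and pan without PEG. Every eluate goes into TG1 for plasmid recovery, and that DNA goes back into the DH5alpha helper line.

Success would not prove reinfection, since I am changing both strain and helper delivery, and experience with this fix is limited. I still need sequencing before and after packaging, plus a display check.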